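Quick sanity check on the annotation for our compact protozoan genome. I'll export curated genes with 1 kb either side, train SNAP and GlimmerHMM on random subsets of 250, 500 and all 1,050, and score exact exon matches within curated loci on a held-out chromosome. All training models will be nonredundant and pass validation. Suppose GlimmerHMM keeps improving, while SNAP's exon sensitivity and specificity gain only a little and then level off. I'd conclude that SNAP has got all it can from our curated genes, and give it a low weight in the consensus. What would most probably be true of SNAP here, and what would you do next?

Could bad training genes explain the plateau? They are validated and nonredundant, and GlimmerHMM improves on them. Could incomplete annotation distort specificity? Scoring within curated loci largely prevents that. Could SNAP simply saturate early? It could, since a few hundred genes can fix many of its parameters. But a flat curve could also reflect an error that more genes cannot correct.

What does SNAP learn besides exons and splice sites? It learns an intergenic model from the sequence flanking each training gene. The customary 1 kb works where genes are far apart. Are they far apart here? Probably not. In a compact protozoan, 1 kb often reaches into neighbouring coding sequence. Only curated genes are being exported, so uncurated neighbours would be labelled intergenic.

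What would that do? SNAP's background would start to resemble coding DNA. Real exons would stand out less, and genes could be missed or trimmed. Every subset would carry about the same contaminated fraction, so adding genes would barely help. Would validation catch it? No, because it checks the gene structures and does not ask what the flanks encode.

Why might GlimmerHMM still improve? It has a separate training procedure and need not suffer equally from the same flanks. Its curve does not clear SNAP's input.

I therefore think SNAP is more probably limited by coding sequence in its intergenic training data than finished with your genes. I am moderately confident, since I do not know the actual gene spacing.

I would hold off on the low weight. Trim each flank at the nearest likely neighbour, using long ORFs, homology or transcripts to locate it. Retrain SNAP on the same three subsets and score the same held-out loci. Then set its weight from that result, lowering it only if it still trails.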